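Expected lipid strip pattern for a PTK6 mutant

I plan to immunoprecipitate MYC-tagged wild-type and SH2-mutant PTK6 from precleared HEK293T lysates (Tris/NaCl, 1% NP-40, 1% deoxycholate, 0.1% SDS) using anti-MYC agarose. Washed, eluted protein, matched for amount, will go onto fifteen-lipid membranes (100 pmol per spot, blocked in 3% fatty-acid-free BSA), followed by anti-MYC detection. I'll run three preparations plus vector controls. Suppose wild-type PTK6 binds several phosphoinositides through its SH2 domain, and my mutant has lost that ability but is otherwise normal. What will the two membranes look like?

A lipid strip reports where tagged protein remains after washing. Protein that binds an immobilised lipid gives an anti-MYC spot at that position, and with equal input, spot intensity gives a rough comparison of binding between the two proteins.

Because the protein comes from cells, a lipid-binding partner such as AKT or SRC could in principle carry PTK6 to a spot. That would require a substantial share of the PTK6 to stay in a complex through lysis, washing, elution and incubation on the strip. Here the bait is overexpressed relative to those endogenous kinases, and NP-40 with deoxycholate and SDS disrupts most transient signalling interactions. Any surviving partner should be a trace component, and only MYC is detected, so bridging is very unlikely to rival direct binding or restore the mutant's pattern.

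The wild-type membrane should therefore show distinct spots at the phosphoinositides its SH2 domain recognises, probably of differing intensity, with little or nothing at unbound lipids such as phosphatidylcholine or at the blank. The mutant membrane, developed alongside it at the same exposure, should be blank or very faint at those phosphoinositide positions and look much like the vector control. Any weak binding that does not involve the SH2 domain would remain on both.

Seen across all three preparations with matched protein, that contrast would show that the mutation removes PTK6's phosphoinositide binding in this assay.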